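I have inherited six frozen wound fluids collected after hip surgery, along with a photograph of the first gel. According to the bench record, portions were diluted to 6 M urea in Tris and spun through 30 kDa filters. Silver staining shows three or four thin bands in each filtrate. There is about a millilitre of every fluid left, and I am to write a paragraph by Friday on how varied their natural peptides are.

I would ordinarily read few bands as few peptides, but filtration in plain urea leaves many unrecovered. Sending those filtrates for mass spectrometry would undercount them too. I'll first thaw one fluid and prepare three portions in 6 M urea, giving one no additive, one 0.05% RapiGest and one 0.1% trifluoroacetic acid. After half an hour at room temperature, I'll filter them and compare adjacent lanes. If either additive brings out more bands, extraction was the limit and all six need redoing. Meanwhile, my paragraph can describe only what urea recovered.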